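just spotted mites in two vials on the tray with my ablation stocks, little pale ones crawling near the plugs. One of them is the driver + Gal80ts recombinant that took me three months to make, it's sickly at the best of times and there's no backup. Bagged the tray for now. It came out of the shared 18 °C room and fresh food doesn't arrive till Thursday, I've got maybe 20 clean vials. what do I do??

You can very probably save it, but transfer the recombinant today. Away from other stocks, check the adults under the scope and put mite-free ones into two clean vials, or just one if there are only a few, with a little dry yeast and tight cotton or dense mite-proof plugs. Put paper over the CO2 pad, keep anaesthesia brief and clean your tools with 70% ethanol afterwards. Keep the flies at about 22 °C to speed breeding, or 18 °C if that stock also carries the death transgene.

Don't discard the original, because its larvae and pupae are your backup. Take it out of the sealed bag so it can breathe, and stand it in a container within a moat of soapy water, well away from the new vials. Collect and inspect adults daily. If adults are scarce, lift out dark pupae with a wet brush, clean off any mites and eggs under the scope and move them to a fresh vial.

Flip the rescued adults every two or three days, three times, to leave hitchhikers behind. Keep all those vials quarantined, since the last should be cleanest but a sickly stock may lay best in the first. I'd reserve eight vials for the recombinant, four for the other infested stock and the rest for anything else you find on the tray. Clean-looking stocks can wait in quarantine until Thursday.

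Pale mites near plugs are usually food or mould mites, which overrun weak cultures but don't attack flies. If you see reddish ones attached to adults, rely on the cleaned pupae instead. Freeze discarded vials overnight, wash the tray and wipe the shelf with ethanol. Tell whoever runs the 18 °C room today, since the source may still be there.

Check weekly for two generations, especially around empty pupal cases. Once the recombinant is clean, keep a second copy in another room and discard old vials promptly.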